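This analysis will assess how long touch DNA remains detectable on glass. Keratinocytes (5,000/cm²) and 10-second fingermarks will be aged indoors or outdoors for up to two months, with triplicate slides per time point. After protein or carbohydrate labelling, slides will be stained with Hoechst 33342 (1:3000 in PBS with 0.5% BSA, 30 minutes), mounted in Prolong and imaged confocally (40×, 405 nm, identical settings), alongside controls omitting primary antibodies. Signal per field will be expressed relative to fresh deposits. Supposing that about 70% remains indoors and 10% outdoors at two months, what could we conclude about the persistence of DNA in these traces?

The interpretation depends on which DNA reaches the microscope and is bright enough to see. Hoechst readily reveals a nucleus, where about 6 pg is concentrated in a small spot. The keratinocyte deposits hold roughly 30 ng/cm² in that form. Fingermarks, however, consist largely of anucleate corneocytes, with few nuclei and a variable amount of cell-free DNA that can reach nanograms.

That cell-free fraction will be poorly measured. Labelling, washing and 30 minutes in staining buffer can remove it, and whatever remains thinly spread will be hard to distinguish from background at settings suited to cells. The omission would be minor if nuclei held nearly all the DNA, as they should in fresh keratinocyte deposits. But just 1 ng equals about 150 nuclei, more than many fingermarks contain, so the unseen fraction could be the majority. Normalising to fresh deposits cannot correct this, because the two fractions need not decay at the same rate. Omitting primary antibodies tests neither this loss nor the Hoechst background.

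Fluorescence also differs from integrity. Hoechst binds short double-stranded stretches, so DNA too fragmented or photodamaged to amplify can still stain. Conversely, weathering may loosen cells that then detach during staining, lowering the signal even though a swab would have recovered them. Over two months outdoors, either effect could be substantial.

The supported conclusion is that Hoechst-stainable, mainly cell-associated material surviving the staining procedure retains about 70% of its signal indoors and 10% outdoors. This indicates much better persistence of that material indoors, but the figures are not percentages of total or typeable touch DNA, and a dim mark could still yield a profile. Establishing those would require parallel unstained slides, swabbed and extracted without discarding the cell-free fraction, followed by human-specific qPCR with short and long targets and STR profiling.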